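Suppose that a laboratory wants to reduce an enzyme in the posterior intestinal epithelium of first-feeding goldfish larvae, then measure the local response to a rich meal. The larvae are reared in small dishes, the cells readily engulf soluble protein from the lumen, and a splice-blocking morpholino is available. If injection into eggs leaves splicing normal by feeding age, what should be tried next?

The target cells sample an outside fluid in bulk. Wherever cells do this, a molecule unable to cross membranes can still be carried inside, and even inefficient escape from vesicles may supply a working dose.

Here the fluid is swallowed dish water. Assuming that morpholinos always remain trapped would send the laboratory to gavage or costly conjugates, perhaps needlessly.

Zebrafish provide the precedent. Larvae soaked from 6 days post fertilization in 20 µM ordinary morpholino get partial but useful knockdown, with oligo entering only the pinocytic enterocytes of the mid-intestine. Protein uptake makes this plausible in goldfish, but does not prove that oligo escapes there.

Try immersion next, using a concentration series that includes 20 µM. Begin 24 hours before the meal, keep the oligo present throughout, and give siblings a matched control. Locate uptake with fluorescein-tagged oligo, sort the labelled cells from pooled intestines, and compare splicing with tagged-control cells by quantitative RT-PCR. If delivery works, correctly spliced transcript should fall, and the meal response can be scored in that segment.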